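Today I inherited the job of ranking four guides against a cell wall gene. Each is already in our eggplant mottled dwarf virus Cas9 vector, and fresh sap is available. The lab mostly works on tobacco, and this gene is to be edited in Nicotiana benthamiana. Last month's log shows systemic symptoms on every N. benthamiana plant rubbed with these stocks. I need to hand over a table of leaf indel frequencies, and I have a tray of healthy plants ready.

My first thought is whether I need grafts, as we do for tobacco. That problem arises when the plant to be edited is hard to infect mechanically. In that case I would make tobacco the rootstock, let an N. benthamiana scion heal on top, and inoculate the scion, since that arrangement edits much better than the reverse.

Here, though, the target is N. benthamiana itself, and the log shows that rubbing infects it reliably. There is no barrier for a graft to get around. Grafting would only cost me a week of healing and some plants.

So I will inoculate directly in the insect-proof room. I will rub and rinse leaves on several plants per guide, keep mock-treated controls, and collect young, systemically infected leaves at a matched stage. For each target copy, I will divide indel reads by total reads and rank the guides on that value.

Nobody is regenerating plants from this tissue, so I have no recovery losses to allow for. I will report the leaf frequencies as measured.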